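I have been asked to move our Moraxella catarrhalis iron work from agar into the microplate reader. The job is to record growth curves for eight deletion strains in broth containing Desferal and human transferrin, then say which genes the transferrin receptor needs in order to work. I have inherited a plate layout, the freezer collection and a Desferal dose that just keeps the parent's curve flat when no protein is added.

A rising curve shows that cells obtained iron, but it does not show by which route. Transferrin probably sheds some iron that other transporters collect, although this explanation is inferred. My flat, protein-free wells cannot reveal that, because they contain no transferrin. At the inherited dose, a strain with a dead receptor pathway might grow normally.

So my first plate will hold the parent and a tbpA deletion across a Desferal series, each with human transferrin, non-host transferrin or buffer. I will keep only doses at which the receptor deletion stays flat on human transferrin while the parent grows strongly. I cannot borrow the agar thresholds for broth, and lactoferrin would need its own series.

Then I will run the eight strains at the bottom and top of that range, with five or six replicates and the tbpA deletion on every plate. Both doses matter, since heavy chelation can stop a strain that has merely lost a helper. Any mutant that still grows where the tbpA deletion cannot is a possible indirect contributor, which I will check by complementation and double deletion.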